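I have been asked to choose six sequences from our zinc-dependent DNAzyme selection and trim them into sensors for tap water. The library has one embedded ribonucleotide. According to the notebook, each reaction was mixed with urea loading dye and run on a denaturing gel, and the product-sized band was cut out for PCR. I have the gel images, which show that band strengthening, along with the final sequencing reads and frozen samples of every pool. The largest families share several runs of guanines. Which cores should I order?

A sensor needs strand scission, and so far I only have evidence of mobility. Reaction salt went into the dye, where it can fold guanine-rich strands despite the urea. Intact, compact molecules could have been collected with the product every round, so ranking by abundance might buy me six sensors that never cut. Real catalysts can have guanine runs too, which means I must test them.

Before trimming anything, I will elute each candidate's fast band, desalt it, heat it and rerun it immediately beside markers. Anything that returns to full length was intact. I will also label both sides of the cleavage site and require two separately labelled fragments. Only families that pass go on the order.

If folders dominate, I will restart from an early pool. Each round will get EDTA at twice the divalent metal concentration, ethanol precipitation and a 70% ethanol wash. I will dissolve the pellet in 7 M urea with EDTA and no added salt, heat it at 90 °C for five minutes and load at once, since refolding takes only minutes.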